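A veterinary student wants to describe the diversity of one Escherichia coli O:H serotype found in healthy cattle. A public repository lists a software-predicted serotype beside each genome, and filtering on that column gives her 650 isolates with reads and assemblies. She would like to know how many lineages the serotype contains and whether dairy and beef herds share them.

Consider how that column arose. Antigen genes were sequenced, and one program version, with particular settings, interpreted either reads or an assembly. The label depends on that whole chain, so the same program may answer differently in her hands. She should therefore rerun it and calculate agreement as matching calls divided by isolates compared.

Related genomes share alleles, so a pipeline that misreads one will probably misread its relatives. Even a few percent of conflicts could thus supply an entire false lineage. Hence she should group conflicts by alternative serotype, keeping mixtures and incomplete calls apart.

Close relatives can also differ in antigens, so a name borrowed from the nearest core genome reference cannot arbitrate. She needs a tree of the disputed locus, usually fliC or the O-antigen cluster, including confirmed references and undisputed isolates. She should also cluster core allele profiles and, separately, gene content.

She relabels where her calls, tree and clusters agree, then counts lineages with and without unresolved groups. This reasoning extends limited Salmonella evidence, so she must measure her own conflict rate.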